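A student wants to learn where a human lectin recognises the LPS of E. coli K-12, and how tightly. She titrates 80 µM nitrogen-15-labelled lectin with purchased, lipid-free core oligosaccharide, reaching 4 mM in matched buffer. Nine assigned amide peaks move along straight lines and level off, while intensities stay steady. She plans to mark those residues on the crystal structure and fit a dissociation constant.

**When does the amount of an LPS ligand added overstate what a protein encounters?**

This happens when lipid A's acyl chains drive aggregation and poor dispersal. Intact rough LPS can then give a false negative. Site mapping in that situation should begin with smooth LPS, whose O-antigen aids dispersal, and total concentration should not be used to obtain a Kd.

**Does this student need a different ligand?**

She does not. Her oligosaccharide has no lipid, so it dissolves as individual molecules and its molar concentration is meaningful. The straight trajectories and plateau are consistent with ordinary, saturable binding in fast exchange.

**How should she finish the analysis?**

She should proceed as planned, computing √(ΔδH² + (0.14ΔδN)²) for each amide and seeing whether values above twice the standard deviation group together on the structure. She can then fit the moving peaks to Δδ = Δδmax × (S − √(S² − 4PL))/(2P). Here P and L are total protein and sugar concentrations, and S = P + L + Kd, with one Kd shared across residues.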